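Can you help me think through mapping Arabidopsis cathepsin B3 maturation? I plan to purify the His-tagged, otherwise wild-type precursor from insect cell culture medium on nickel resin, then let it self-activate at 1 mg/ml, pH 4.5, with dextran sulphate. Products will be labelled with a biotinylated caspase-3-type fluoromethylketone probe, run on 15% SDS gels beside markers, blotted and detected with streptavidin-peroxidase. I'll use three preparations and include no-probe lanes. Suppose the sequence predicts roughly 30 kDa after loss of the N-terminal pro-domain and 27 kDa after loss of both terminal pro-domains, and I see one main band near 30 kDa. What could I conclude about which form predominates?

Your two candidates differ by only 3 kDa, about 10%, and both predictions describe bare polypeptide. Your protein has passed through the insect secretory pathway, where each occupied N-glycosylation site typically gains roughly 1 to 1.5 kDa and can shift a band by roughly 2 kDa or more. One or two glycans could therefore put the fully processed form at 30 kDa. Cathepsin B proteins are commonly glycosylated, so check the mature sequence for N-X-S/T sites. Sizing against markers adds roughly 5 to 10% uncertainty, itself comparable to the gap, and all three preparations would share these biases.

The probe also reports only accessible, reactive active sites. At 1 mg/ml you have roughly 25 to 30 μM enzyme, so unless you dilute it or use excess probe, the probe could run out and favour the fastest-reacting form. A Coomassie-stained lane would show whether the labelled band is also the most abundant.

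You could conclude that the main probe-reactive species migrates near 30 kDa, but not that it retains the C-terminal pro-domain. It could well be the glycosylated 27 kDa form. After labelling, denature a sample and run it with and without PNGase F, bearing in mind that core α1,3-fucosylated glycans, made particularly by High Five cells, resist this enzyme. A drop to about 27 kDa would favour loss of both pro-domains. For a firm assignment, measure the deglycosylated intact mass or map the termini by mass spectrometry.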